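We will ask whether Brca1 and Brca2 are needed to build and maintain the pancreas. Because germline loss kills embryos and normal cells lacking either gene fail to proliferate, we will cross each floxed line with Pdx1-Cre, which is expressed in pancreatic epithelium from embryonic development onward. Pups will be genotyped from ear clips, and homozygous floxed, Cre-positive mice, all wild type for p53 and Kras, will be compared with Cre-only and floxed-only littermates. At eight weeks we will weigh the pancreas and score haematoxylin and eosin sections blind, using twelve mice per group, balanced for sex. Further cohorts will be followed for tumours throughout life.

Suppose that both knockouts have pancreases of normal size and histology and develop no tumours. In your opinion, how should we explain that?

Pdx1-Cre recombines mosaically, and ear clips show only which alleles a mouse inherited. Since cells lacking Brca1 or Brca2 proliferate poorly, progenitors that retain a working copy should outgrow them during development. The adult pancreas could therefore look normal and remain free of tumours while containing few null cells, particularly with p53 intact. Neither littermate control would reveal this. Measure deleted and intact floxed alleles in purified pancreatic epithelium from embryos and adults, using a Cre reporter to follow cell loss.

The likeliest explanation is that cells escaping complete deletion built the organ. Neither gene can be called dispensable unless null cells are shown to persist in large numbers.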